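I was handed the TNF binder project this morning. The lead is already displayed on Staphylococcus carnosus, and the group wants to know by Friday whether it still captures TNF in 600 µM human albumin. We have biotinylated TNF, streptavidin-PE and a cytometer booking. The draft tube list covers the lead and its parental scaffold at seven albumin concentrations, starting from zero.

Above all, I must add an unrelated TNF binder with no albumin affinity at all seven concentrations. Abundant albumin can push up binders' fluorescence while the parental scaffold sits at background, so the draft list could miss masked competition.

I'll correct for background and display, then plot each binder relative to its zero-albumin tube. If they rise together, I'll report retained binding. If my lead trails, I'll suspect competition, even if its curve is flat. There is little evidence on how general this rise is, so I need to measure it here.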